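Look quickly at recordings from a hyperexcitable fly synapse, and you might decide that its transmitter packets are unusually large. Yet each spontaneous event probably can contain several packets, even after drugs silence the giant events. To find the true unit, physiologists lower calcium until most stimuli release nothing. A supposedly quiet baseline need not consist of single units.

Now take a job from another bench.

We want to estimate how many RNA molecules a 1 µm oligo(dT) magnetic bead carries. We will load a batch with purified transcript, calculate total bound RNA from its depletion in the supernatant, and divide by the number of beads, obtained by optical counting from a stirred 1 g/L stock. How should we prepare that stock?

Notice that we are dividing a total by a number of events. If some events are really bundles, there are too few of them, and each gets credited with too much. The bead is our transmitter packet, and the counter's pulse is our spontaneous event. With ten beads per pulse, we would claim ten times the true loading.

The physiologist makes coincident release rare. We have to deal with physical sticking, so we need a liquid in which beads stay apart. You might choose deionized water, to preserve their charge repulsion. In fact, RNA-loaded beads can form 3–6 µm agglomerates there within minutes, despite vigorous stirring, whereas in Tris with 0.5 M LiCl and 1% SDS they remain around 1.1 µm. RNA probably does the linking, and SDS probably prevents it.

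So finish the depletion measurement, then make the counting stock in that buffer. Sonicate with a probe for one minute at roughly 50 kW/m³, dilute in the same buffer, and see single beads under the microscope before you divide.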